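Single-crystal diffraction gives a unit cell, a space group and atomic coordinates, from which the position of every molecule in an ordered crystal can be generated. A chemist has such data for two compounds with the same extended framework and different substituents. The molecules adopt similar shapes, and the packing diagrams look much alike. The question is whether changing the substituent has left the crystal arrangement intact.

Ask which molecules each comparison leaves out. Crystals are periodic, so alternate molecules can themselves repeat in three dimensions. XPac can therefore report a 3-D construct with half the crystal unmatched. A finite overlay exposes those skipped neighbours, but samples only nearby molecules. For extended frameworks, Mercury's default 15 may occupy one double layer, leaving its stacking untested. Two conditions for isostructurality follow. The XPac construct must, on inspection, contain every molecule, and a Mercury cluster of 20 to 30, visibly reaching past that double layer, must overlay in full.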